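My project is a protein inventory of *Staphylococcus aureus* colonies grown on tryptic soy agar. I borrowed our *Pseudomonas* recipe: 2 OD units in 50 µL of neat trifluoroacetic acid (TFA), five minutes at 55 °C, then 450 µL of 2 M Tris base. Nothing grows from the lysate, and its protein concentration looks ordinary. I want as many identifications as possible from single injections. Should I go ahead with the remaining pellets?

I would switch those pellets to bead-beating. Your recipe works well for several bacteria, but with *S. aureus* you should be prepared to lose about two-thirds of your peptide identifications. A sterile lysate and an ordinary protein concentration are entirely compatible with that loss. The beating matters far more than the buffer you choose.

1. Resuspend 2 OD units in 500 µL of 2% SDS and hold at 95 °C for 10 minutes. Buffered 8 M urea also works, but leave it unheated. Divide bigger pellets.
2. Add 0.1 mm silica beads and run three 45-second bursts at 6.5 m/s, with 90-second pauses.
3. Spin at 10,000 × g for 5 minutes and collect the supernatant.
4. Bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol. Wash three times in 80% ethanol and once in acetonitrile.
5. Reduce, alkylate and incubate with 1:50 trypsin overnight at 37 °C.

If you have no SP3 beads, take the urea option, dilute to about 1.3 M and digest at 30 °C. Up to about half your peptides may then carry missed cleavages, compared with about a quarter after SP3. Confirm inactivation again for whichever procedure you adopt.

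If you would like to keep TFA, test it on your strain first. The evidence for the shortfall is limited, and its size could depend on strain and growth phase. Make three preparations by each method from one harvest, load equal peptide amounts and acquire identically. Turn off match-between-runs, or the better samples may lend identifications to the worse ones. Compare fully cleaved peptides, replicate precision and the fraction of protein-coding genes whose proteins have at least two peptides. Keep TFA only if the depth is similar.

Don't count on extra heat as a fix. More than 2 minutes in TFA at 85 °C hydrolyses proteins substantially.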